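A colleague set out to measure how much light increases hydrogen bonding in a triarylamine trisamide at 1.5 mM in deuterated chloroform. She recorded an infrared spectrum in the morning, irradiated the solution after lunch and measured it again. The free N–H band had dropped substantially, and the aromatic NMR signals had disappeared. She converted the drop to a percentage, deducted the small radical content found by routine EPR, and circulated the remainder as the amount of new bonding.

The remainder cannot be reported as new bonding. The deduction assumes that each radical changes only its own spectrum, but radical cations appear to associate with neutral molecules in mixed-valence aggregates. Oxidising a few molecules in a hundred can thus shift apparent bonding by something like twenty points. This concern holds even when EPR shows localised radicals. The missing NMR signals offer no confirmation, because exchange with radicals can erase them too.

She should repeat the experiment with the first spectrum taken directly before irradiation. Solutions at this concentration can assemble over time unaided, so she also needs an equally old, covered sample held at the same temperatures.

Throughout the exposure, she should integrate the free band near 3433 cm⁻¹ and insert that area, A, into α = 1 − A/(cℓε). The other terms are total molecular concentration, cell thickness and the integrated molar absorptivity of the fully dissociated neutral compound.

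She should then examine what replaces the lost absorbance. Hydrogen-bonded stacks appear near 3290 and 1655 cm⁻¹. Very broad absorption near 3200 cm⁻¹ and a sharp peak near 1566 cm⁻¹ point to oxidised species, although they resemble red-shifted amide bands. Those assignments are not firmly established across compounds. She can test them by scaling the time courses at 1566 cm⁻¹ and 820 nm to a common range with EPR counts against TEMPO. If N–H loss follows the same curve, oxidation is a plausible explanation.

Her revised summary should read, "Bonding was approximately X% initially and no higher than Y% after exposure, with R% radicals. Any increase was at most Y − X points."

Some real assembly remains possible. Demonstrating it requires both stack bands to rise above the covered sample and agreement from a structural technique, such as small-angle scattering, performed before the radicals fade.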